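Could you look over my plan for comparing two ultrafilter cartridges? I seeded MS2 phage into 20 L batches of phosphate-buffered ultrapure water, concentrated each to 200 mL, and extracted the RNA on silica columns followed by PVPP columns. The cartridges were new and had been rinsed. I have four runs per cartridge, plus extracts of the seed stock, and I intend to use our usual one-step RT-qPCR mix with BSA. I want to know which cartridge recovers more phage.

Your feed was buffered ultrapure water, so the filters had no humic substances to concentrate. Go ahead with your usual mix.

The concern with this workflow arises in environmental water. Humics from a river or reservoir can survive silica and PVPP cleanup and suppress RNA detection, and BSA alone may barely help. For those extracts I would also include T4 gene 32 protein at 25 ng/µL. Reports of its benefit are mixed, so check it with spiked extracts if you move on to field samples. Here it would have little to relieve.

1. Run the concentrate and seed extracts in triplicate, with standards and no-template controls in the same mix.
2. Include the routine control of MS2 RNA spiked into each extract and into water, well above the level already present. The threshold cycles should agree within about two.
3. Convert the results to total copies, allowing for the fractions extracted and assayed.
4. Divide copies recovered by copies seeded, and compare the cartridges using the four runs as your replicates.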